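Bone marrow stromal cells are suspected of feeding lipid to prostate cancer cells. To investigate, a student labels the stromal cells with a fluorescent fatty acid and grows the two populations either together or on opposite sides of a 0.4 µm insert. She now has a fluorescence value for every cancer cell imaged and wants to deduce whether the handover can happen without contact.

To produce signal across an insert, lipid must be released, cross the pores, and be taken up. For each carrier, signal is roughly release × passage × uptake. A zero product cannot tell us which factor vanished, and passage may approach zero for large vesicles or droplets.

We therefore eliminate the passage factor in a parallel arm. Condition dye-free medium with washed, labeled stroma for 24 hours, clear it at 300 × g for five minutes, and keep the floating lipid. Once microscopy excludes leftover donors, transfer it unfiltered and unfrozen, matching the inserts' cell ratio. Internal fluorescence above a final-wash control at 6 or 24 hours demonstrates transfer without contact.

Next, restore the passage factor alone by putting some of that medium through a 0.4 µm filter. Release and uptake approximately cancel in the ratio, so with background subtracted, the fraction lost is 1 − (filtered signal / unfiltered signal).

A heavy loss alongside negative inserts points toward large carriers. This evidence is indirect, so exclude adsorption by filtering albumin-bound probe, then isolate and image the particles.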